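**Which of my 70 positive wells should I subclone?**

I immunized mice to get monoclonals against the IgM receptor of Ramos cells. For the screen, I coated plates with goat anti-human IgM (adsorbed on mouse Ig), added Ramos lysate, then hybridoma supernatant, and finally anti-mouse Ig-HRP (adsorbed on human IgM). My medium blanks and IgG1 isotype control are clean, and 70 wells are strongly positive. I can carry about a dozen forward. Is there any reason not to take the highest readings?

**Best answer**

Yes, because some of those wells may be bright simply because they secrete IgM. Your goat coat can grab mouse IgM directly, and your conjugate then reports it regardless of specificity. Mouse Ig adsorbents are mostly IgG, so they probably leave behind antibodies to epitopes shared by human and mouse μ chains. Adsorbing the conjugate does not help, and neither of your controls contains mouse IgM.

Here is what I would do before subcloning.

1. Keep your adsorbed reagents, and run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate. Include uncoated wells. An IgM signal that needs the coat but no lysate reveals cross-capture.
2. Most importantly, rescreen with protein G-HRP, which sees IgG but neither mouse nor human IgM. **Coat those plates with F(ab')2 anti-human IgM**, or protein G will bind the intact goat IgG in every well. An Fcγ-specific anti-mouse conjugate should also serve if it passes the same controls.
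3. Run your present conjugate alongside, since protein G can miss weak IgG hits.
4. Isotype the positives and repeat them without lysate. Give your dozen places first to wells that need lysate and react with both detectors. For wells seen only by anti-mouse Ig, the isotype separates IgM from weakly detected IgG.
5. If you would also like IgM clones, test them on directly coated human IgM. The sandwich catches real and irrelevant IgM alike.
6. Check that irrelevant mouse IgM reads at background on the protein G plates while a known mouse IgG against human IgM stays positive.
7. Confirm your choices on purified antigen and on IgM-positive and IgM-negative cells, since they could be binding something captured along with the receptor.

The evidence for this is limited and qualitative, and antisera differ, so repeat step 1 with every lot.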